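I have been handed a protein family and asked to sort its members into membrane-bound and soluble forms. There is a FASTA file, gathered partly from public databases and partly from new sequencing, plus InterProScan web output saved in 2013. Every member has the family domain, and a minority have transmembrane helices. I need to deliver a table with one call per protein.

Output like this probably arose in two ways: unfamiliar sequences were calculated afresh, while exact UniProt matches received stored results. Around 2013, those exact matches could come back without transmembrane predictions or any warning, reportedly because of licensing. Changing one residue brought the helices back. My apparent soluble group might therefore just be the proteins UniProt already knew.

I will mark every negative that might have matched as undetermined, keep the domains, and run TMHMM and SignalP directly on the whole original file. If I could only use InterProScan, I would disable lookup or submit copies carrying one documented conservative substitution, away from ends, hydrophobic stretches and catalytic motifs. Since this behaviour is only thinly documented, I would check it with a known UniProt membrane protein, looking for helices that appear only after editing.

Then I need to compare termini with homologs and transcripts, and distinguish N-terminal signal peptides from anchors. I will write "predicted soluble" only beside a complete sequence for which I can show a real run that found no anchor.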